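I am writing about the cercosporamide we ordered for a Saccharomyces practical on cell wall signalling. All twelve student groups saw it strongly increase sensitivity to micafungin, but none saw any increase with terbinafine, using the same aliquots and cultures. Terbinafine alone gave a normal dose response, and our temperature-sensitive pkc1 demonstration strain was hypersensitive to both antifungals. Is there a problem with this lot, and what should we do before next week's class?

The lot is very likely fine, since the strong micafungin result shows it is active. Most likely the pairing is at fault: cercosporamide can mask terbinafine sensitivity, possibly through an inactivating interaction between the compounds. Less likely, your dose only partly inhibits Pkc1, or widely spaced terbinafine doses or a late reading hide a modest shift.

Before class, run a checkerboard with twofold terbinafine steps against cercosporamide at zero, one, two and four times your current dose. Include the pkc1 strain: if cercosporamide rescues it from terbinafine, you have interference. Alongside, try terbinafine with staurosporine, a less selective Pkc1 inhibitor, titrated to barely affect growth. Include each inhibitor alone, match the DMSO, and read at 24 and 48 hours. Use the temperature at which you tested the mutant, since warmth increases dependence on Pkc1.

If a combination works, most likely staurosporine with terbinafine, adopt it. Otherwise, keep micafungin for the students and use terbinafine to discuss why inhibitors and mutations can give different results.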